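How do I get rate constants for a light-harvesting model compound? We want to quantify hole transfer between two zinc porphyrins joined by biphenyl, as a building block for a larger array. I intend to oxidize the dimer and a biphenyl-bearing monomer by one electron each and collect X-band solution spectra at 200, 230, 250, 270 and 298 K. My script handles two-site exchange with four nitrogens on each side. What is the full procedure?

Extend your script to exchange protons as well. Hopping averages all hyperfine couplings, and the aryl protons have isotropic couplings of about 1 MHz even though you cannot resolve them. With nitrogen alone, exchange simulations can fit these cations badly, the monomer included. You get no warning at 298 K, where halved nitrogen couplings and the monomer's width reproduce the dimer nicely.

Begin by comparing the near-infrared bands of the two cations to confirm that the dimer's charge is localized.

The main extra work is measuring the protons. Freeze solutions of both cations and collect ¹H ENDOR, for which Q-band Mims at 80 K is suitable. Individual couplings will not separate, so you must simulate the spectra. Start with DFT, but correct its excess spin on the linker. Hold the relative distribution within each fragment constant, compute tensors with a distributed point-dipole model, and vary the fraction of spin on the porphyrin until the ENDOR is reproduced. Enter the five largest isotropic proton couplings beside your four nitrogens per site.

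Next, settle the residual line width. A workable choice is to fit the monomer at each temperature with this enlarged model and a rate of 10⁻¹⁰ MHz. Carry that width over to the dimer, lock it, and optimize only the rate. Move the rate up and down until the root-mean-square deviation rises by 5% to obtain bounds. These do not cover errors in the couplings. Expect better spectral agreement, but do not treat it as certifying the numbers.

Finally, run a delocalized dimer of comparable size through the same temperatures as a tumbling control. The model works from about 225 to 298 K and fits poorly near 200 K, where anisotropic broadening appears. Leave out your 200 K point, and report rates at whichever of the other four temperatures the control stays sharp.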